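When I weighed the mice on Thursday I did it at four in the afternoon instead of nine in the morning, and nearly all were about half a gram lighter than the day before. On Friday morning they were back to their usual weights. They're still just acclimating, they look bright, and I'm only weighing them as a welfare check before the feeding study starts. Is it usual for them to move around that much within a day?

Yes, that's entirely usual. Half a gram is about 2% of an adult mouse's weight, and swings of a gram or so within a day are common. Mice do most of their eating and drinking in the dark, so on a normal light cycle they are still fairly full at nine in the morning and near their lightest by late afternoon. Nearly all of them dipping together and recovering by Friday morning fits that well.

Note the time beside Thursday's weights and carry on as planned. During the feeding study, weigh within about the same hour each day so that this rhythm doesn't get mistaken for a treatment effect.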